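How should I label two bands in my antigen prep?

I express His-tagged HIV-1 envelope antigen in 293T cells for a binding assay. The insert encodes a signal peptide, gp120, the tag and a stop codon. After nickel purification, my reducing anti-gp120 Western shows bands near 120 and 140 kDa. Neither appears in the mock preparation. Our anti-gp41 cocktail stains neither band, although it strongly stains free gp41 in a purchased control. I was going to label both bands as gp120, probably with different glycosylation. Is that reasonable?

Yes, that label is reasonable, and your insert is the reason.

A doublet like this needs more thought when the cells express Env containing both subunits. Uncleaved gp160 can then run near 140 kDa, and an anti-gp41 cocktail may overlook it even while staining free gp41 well. In that setting, you would regard the top band as probable precursor and test it with an antibody to the membrane-proximal external region of gp41.

Your reading frame ends after gp120 and the tag. The cells have no gp41 coding sequence, so they cannot make gp160, and there is no precursor for the cocktail to overlook. Another gp41 antibody would tell you nothing new.

Both bands depend on your plasmid, purify on nickel and react with anti-gp120. Glycans make up roughly half the mass of gp120, so differences in their processing are the ordinary explanation for the spread. Bracket the pair as "gp120, presumed glycoforms," add the two intensities together if you are estimating yield, and carry on with the binding assay.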